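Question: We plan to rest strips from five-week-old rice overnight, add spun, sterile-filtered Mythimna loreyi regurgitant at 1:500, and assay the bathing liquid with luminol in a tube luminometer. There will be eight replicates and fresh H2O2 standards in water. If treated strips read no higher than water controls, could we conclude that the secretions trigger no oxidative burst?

Best answer: Consider what reaches the luminometer. Your samples contain a crude fluid that your standards never meet. Substances travelling with a sample can hinder its detection, so a real positive vanishes while the calibration looks perfect. Enzymes used to detect a diatom sugar polymer can likewise miss it in concentrated culture medium, possibly because other polymers inhibit them.

Your passenger is the treatment itself. These secretions suppress luminol light even at 1:500 and can conceal the entire burst, so a flat trace could have you calling responsive leaves unresponsive.

Filtering or heating is unlikely to help, and dilution also weakens the stimulus. Dialyze the unheated supernatant against cold water with a 3.5 kDa membrane, and keep what stays inside. Apply it at 1:100, allowing for swelling, and read before treatment and at one, three and five hours. Any conclusion will cover only the larger molecules. Before trusting a negative, check without tissue that 2 µM H2O2 adds about as much light in this preparation as in water.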